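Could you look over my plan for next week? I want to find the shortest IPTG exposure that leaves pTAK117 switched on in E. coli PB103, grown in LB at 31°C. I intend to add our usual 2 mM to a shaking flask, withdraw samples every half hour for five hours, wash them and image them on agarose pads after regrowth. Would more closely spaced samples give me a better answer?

A time course at 2 mM is the usual design, but it can overestimate the minimum pulse more than twofold, however closely you sample. That dose works continuously, yet misses a 30-minute pulse and can miss an hour. At 10 mM, expect half an hour to switch roughly a third to a half of your cells.

Spend your extra tubes on concentration. Cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes. Keep all four doses, since 5 mM can fail entirely and the response can level off by 10 mM with many cells still off.

Add uninduced and continuously induced controls, and pulse a construct without the feedback repressor, which should end up off. Wash twice, regrow for three hours without IPTG, and image at least 500 cells per condition. Draw the threshold from uninduced cells, as pulsed ones can be three to four times dimmer than continuously induced ones.

Run this grid next week, and report each minimum with its dose, switched fraction and time since washout.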